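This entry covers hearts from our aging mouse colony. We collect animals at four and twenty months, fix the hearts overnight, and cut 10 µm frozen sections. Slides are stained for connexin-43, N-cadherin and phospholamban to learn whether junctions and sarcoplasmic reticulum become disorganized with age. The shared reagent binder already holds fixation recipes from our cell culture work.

People usually copy the binder's glyoxal recipe, but its acetic acid can leave cardiac junctions as faint as overnight paraformaldehyde (PFA) does.

1. **Omit acetic acid and ethanol.** This matters most, since a little acid lowers N-cadherin signal-to-noise severalfold. Phospholamban suffers less, so it cannot vouch for the other channels.
2. **Combine 6 mL of 40% glyoxal with 74 mL PBS.** This gives 3%. Keep it dark at 4°C for at most a month. Log the pH, because acidity and acetate effects remain unseparated.
3. **Perfuse the left ventricle with PBS, then fixative.** This clears blood before overnight immersion at 4°C.
4. **Wash, then use 15% and 30% sucrose, overnight each.** Sucrose limits freezing damage.
5. **Permeabilize sections for an hour.** PBS containing 0.5% Triton X-100 and 0.2% Tween-20 improves antibody access.
6. **Validate against brief and overnight PFA.** Supporting data are sparse, so compare peak-to-valley ratios yourself. If an acidified batch only matches overnight PFA, remove the acid before judging glyoxal.
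7. **Distrust phospholamban that outlines the plasma membrane.** This suggests artifact.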